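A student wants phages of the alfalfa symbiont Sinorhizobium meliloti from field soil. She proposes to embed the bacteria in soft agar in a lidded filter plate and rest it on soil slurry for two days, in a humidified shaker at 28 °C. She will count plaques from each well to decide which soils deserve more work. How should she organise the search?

**1. Which part of her setup should she change first, and why?**

She should seal the wells with adhesive PCR film. A loose lid can make a phage-containing sample look negative. For lambda on E. coli, held overnight at 37 °C, soft agar yields phage when filmed and none when loosely lidded. Broth yields phage in both cases, with more under film. Sealed plates also recover environmental phages on a wide range of hosts, including aerobes. Film's advantage may not carry over to her host in a cooler, humid incubator, so she should measure it there.

**2. How does she make that measurement?**

She removes the plate's underdrain and loads both halves alike, with replicates of three kinds of well: S. meliloti in broth, S. meliloti in 0.5% agar, and uninoculated medium. One half gets Microseal B film, and the other gets only the loose lid. She sets the membranes on a reservoir holding a known S. meliloti phage at 10^6 PFU/mL and runs her two-day incubation. Afterwards she compares broth volumes with those loaded and mixes the agar wells with phage buffer. She then filters and titres each well on its own.

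**3. How do the titres determine what she does with the soils?**

Finding phage in a well is not enough, because diffusion can raise it to the reservoir's titre without any multiplication. She needs inoculated wells to exceed uninoculated ones. If even the sealed, uninoculated wells have no phage, she should investigate membrane contact, phage passage and phage survival.

If the lid gives equal or better enrichment once lost volume is counted, it is acceptable for that phage, host, medium and incubation. If film gives higher titres, or she has no clear result favouring the lid, she seals her plates and repeats any lidded negative under film before dropping a soil.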